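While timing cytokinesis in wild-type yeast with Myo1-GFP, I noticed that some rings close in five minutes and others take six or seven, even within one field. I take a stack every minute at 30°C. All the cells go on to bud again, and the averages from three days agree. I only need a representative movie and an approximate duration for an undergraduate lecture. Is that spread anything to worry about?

No, that spread is normal. Five to seven minutes is a reasonable time for Myo1 ring constriction at 30°C. With one stack a minute, you can easily gain or lose a frame when calling the start and finish, and real cells vary a little too. Your cells bud again and three days of averages agree, so there is no reason to change anything.

For the lecture, say that the ring closes in about six minutes, measured from the first visible narrowing to the disappearance of the spot. Pick a cell near that average that stays in focus and has mother and bud lying side by side. Make a maximum projection, keep about five frames before and after constriction, and add a timestamp and scale bar. Loop it at two or three frames per second, since the event would flash past at normal video speed. It helps to tell students that they are seeing the ring edge on, which is why it looks like a bar shrinking to a dot.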